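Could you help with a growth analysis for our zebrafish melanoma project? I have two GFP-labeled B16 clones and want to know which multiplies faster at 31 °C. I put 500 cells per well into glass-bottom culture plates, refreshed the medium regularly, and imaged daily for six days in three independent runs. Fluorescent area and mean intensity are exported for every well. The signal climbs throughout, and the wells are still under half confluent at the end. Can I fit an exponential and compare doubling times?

Yes, that is a suitable analysis. A single rate becomes risky when cells are grafted into larval yolk, where burden may rise, remain level, or decline regardless of growth elsewhere. There, B16 can expand for three days and then fall at 5 to 6 days post-fertilization, probably through host rejection, since dexamethasone prevents the loss. Your cells are in culture wells. They have no host to reject them and no injection site to limit them, and they still have room and fresh medium.

1. Subtract background and calculate B = fluorescent area × mean intensity for each well and day. Use consistent exposure settings and make sure the images are not saturated.
2. Check B against a dilution series of counted cells for each clone, so that a doubling of signal means a doubling of cells.
3. Plot ln B against time. If there is an initial attachment lag, exclude it using the same rule for both clones.
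4. Fit ln B(t) = a + kt for each well, and inspect the residuals for curvature as you would with any regression.
5. Average k across wells for each clone within each run. Convert it to doubling time with ln(2)/k.
6. Compare the clones' k values, paired by run, and give the difference with a confidence interval. Your sample size is three, because wells within a run are technical replicates.

Report the answer as population doubling time in culture at 31 °C. This question needs no immunosuppressant arm or separate measure of persistence.

If you later graft these clones, check their behavior afresh by imaging yolk and a second site daily, because results in fish vary between labs. For the plates you have now, go ahead with the fit.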